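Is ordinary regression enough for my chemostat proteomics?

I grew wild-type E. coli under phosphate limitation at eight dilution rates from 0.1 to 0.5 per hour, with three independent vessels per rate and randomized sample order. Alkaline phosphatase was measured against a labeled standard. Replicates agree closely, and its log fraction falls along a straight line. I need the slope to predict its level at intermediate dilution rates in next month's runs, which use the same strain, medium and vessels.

Yes, fit the line to your own data.

A slope from a single experiment becomes a problem when it is taken to describe a gene's growth dependence in general, as in a genome-wide comparison with chromosome position. The experiment's particular conditions and errors can then give the wrong sign, and you would want separate fits from many datasets, combined by inverse-variance weighting.

Your predictions, however, are for the same strain, medium and vessels that you measured. Whatever is peculiar to phosphate limitation in that setup belongs in your answer, and your independent cultures show that scatter is small. Averaging in slopes from carbon-limited or rich cultures would pull the estimate toward conditions you will not use.

Fit ln(fraction) = a + kμ, taking μ as the steady-state dilution rate and using one value per vessel at each rate. Look over the residuals and report k with its confidence interval. For each planned run, calculate the fitted value and prediction interval, then exponentiate them. Stay between 0.1 and 0.5 per hour.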